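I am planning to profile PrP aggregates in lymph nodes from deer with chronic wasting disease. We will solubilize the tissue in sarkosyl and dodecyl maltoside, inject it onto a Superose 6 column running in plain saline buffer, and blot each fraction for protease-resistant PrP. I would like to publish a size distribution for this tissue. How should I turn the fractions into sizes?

The natural first move is to read each fraction against globular standards. With some prions from late-disease rodent brain, that fails badly. After your detergents, large multimers stick to Superdex 200 in detergent-free buffer and emerge near 66 kDa albumin. Whether deer prions do this on Superose is an open question, and even the rodent findings vary between labs, so test your extract.

Layer the load and each PrP peak on 4–48% iodixanol, matching sample density to the top of the gradient. Spin at 200,000 × g for 1 h at 4 °C alongside 15–665 kDa standards, then blot the fractions. PrP that outruns the largest standard should not be called a dimer, wherever it eluted. The resulting bound depends on shape and density.

Keep an open mind about the answer, since small oligomers can dominate amplified material and, according to some groups, early infection. If you record light scattering, inject matching detergent alone and disregard peaks it reproduces.

Label the column profile in milliliters, and take the published size bounds from the gradients.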